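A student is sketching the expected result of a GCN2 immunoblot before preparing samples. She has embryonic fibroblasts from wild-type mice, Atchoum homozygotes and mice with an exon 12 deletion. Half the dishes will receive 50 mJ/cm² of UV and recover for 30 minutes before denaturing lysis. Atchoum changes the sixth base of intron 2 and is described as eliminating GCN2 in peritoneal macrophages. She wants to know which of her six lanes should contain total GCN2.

A band requires a translated message that encodes the epitope. Its strength roughly follows this relation:

Signal ∝ transcription × usable splicing fraction × protein accumulated per message × detection efficiency.

Copying the macrophage blank into the sketch assumes that the splicing fraction is zero. However, a blank only means that the whole product fell below detection. Atchoum preserves every coding exon and both nearly invariant donor bases, so normal splicing or in-frame skipping may keep that fraction above zero. Each factor can also change with the cells or assay.

Brief UV treatment mainly changes the phosphorylation of existing protein. She should therefore draw bands in both wild-type lanes, possibly fainter bands in both Atchoum lanes, and none in the deletion lanes.

Running all six together tests this, because a specific band must vanish in the deletion. Detection efficiency then cancels, giving:

Residual fraction = loading-normalized Atchoum signal / loading-normalized wild-type signal.

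She must measure that fraction herself, using a separate membrane for phospho-GCN2. The amount, exact length and activity of the Atchoum protein are not established.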